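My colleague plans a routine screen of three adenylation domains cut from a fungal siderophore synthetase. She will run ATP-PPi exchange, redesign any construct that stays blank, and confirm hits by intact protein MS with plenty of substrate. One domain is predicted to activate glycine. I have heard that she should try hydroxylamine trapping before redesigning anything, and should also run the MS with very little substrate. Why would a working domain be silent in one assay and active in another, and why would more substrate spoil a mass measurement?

The two assays ask different things of the enzyme. Exchange labels ATP only through the reverse reaction, whereas trapping needs only forward adenylation. In vitro, the glycine-activating second module of Aspergillus nidulans SidC is silent in exchange yet reveals its substrate by trapping. The reason is unsettled. Adenylation may not run backwards, or exchange may be too slow to detect in a shorter assay with less enzyme. Trapping should help either way.

As for the mass measurement, that module attaches several residues within minutes when substrate is in excess, which hides the single-residue shift. She should neither assume nor exclude these effects in a homologous glycine domain. Good signals from her other two domains would not decide it, since domains within one enzyme can differ.

Her first screen can stand, but redesigning on a blank risks discarding a good construct. For each silent domain, she should do the following.

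1. Mix 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, all at pH 8.0.
2. Incubate for 16 h at 30 °C.
3. Add 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, and centrifuge at 17,000g for 5 min.
4. Read 200 µL at 540 nm against blanks. The coloured iron-hydroxamate complex identifies the substrate.
5. If this is blank too, repeat it beside a known active domain and its substrate. A signal from that control alone is the reason to revisit the construct and panel.

For MS, she needs 100 µM holo protein, including the carrier domain, in magnesium-containing buffer. Two equivalents each of amino acid and ATP for 10 min at 25 °C largely restore the single-residue shift, which is 57 Da for glycine. A second reaction with 1 mM amino acid and 5 mM ATP shows the chain building that limited substrate understates.

She should keep any silent construct, rescreen it by trapping, and book both MS reactions for each hit.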